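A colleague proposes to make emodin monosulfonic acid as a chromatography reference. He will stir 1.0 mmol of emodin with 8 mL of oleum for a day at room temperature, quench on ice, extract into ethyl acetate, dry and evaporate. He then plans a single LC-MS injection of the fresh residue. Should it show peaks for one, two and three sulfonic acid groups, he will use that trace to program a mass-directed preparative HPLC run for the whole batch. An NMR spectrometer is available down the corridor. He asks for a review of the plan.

A single early injection would count as permanent impurities two kinds of compound that can still become product. In the worked-up crude from emodin and oleum, di- and trisulfonated material loses its additional sulfonic acid groups over about three hours in acetonitrile/hexane at room temperature. Proton NMR then shows one monosulfonic acid. The sample itself changes, so using LC-MS does not make the first measurement final. He should revise the plan as follows.

1. Weigh out two equal portions of the fresh residue.
2. Record a quantitative proton spectrum of one with an internal standard. Ion counts alone will not do, because these compounds need not ionize equally well.
3. Stir the other portion and the main batch, in separate flasks, in acetonitrile/hexane at room temperature. Take spectra from the main batch at one and three hours.
4. At three hours, evaporate the entire small portion without heating and measure it like the first. The monosulfonic acid should have gained as the others disappeared.
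5. Purify the batch on silica with 10:1 ethyl acetate/ethanol, expecting a yield near three quarters.
6. Look for three aromatic protons and [M−H]⁻ at a calculated m/z of 349.0024, then confirm the structure by carbon and two-dimensional NMR.

"How much can I count on that stir," he asks, "and what if my batch doesn't clean up?"

He can plan around it for this crude in this solvent pair. He should not assume that standing in HPLC eluent does the same job, since complete conversion in other solvents is an open question. If conversion is partial, he should keep following it, and if emodin appears, he should stop earlier. Peaks lost without any gain in product call for a search for precipitate or decomposition. If the composition stays put, he can use the preparative separation. He should therefore stir first and hold the HPLC in reserve.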